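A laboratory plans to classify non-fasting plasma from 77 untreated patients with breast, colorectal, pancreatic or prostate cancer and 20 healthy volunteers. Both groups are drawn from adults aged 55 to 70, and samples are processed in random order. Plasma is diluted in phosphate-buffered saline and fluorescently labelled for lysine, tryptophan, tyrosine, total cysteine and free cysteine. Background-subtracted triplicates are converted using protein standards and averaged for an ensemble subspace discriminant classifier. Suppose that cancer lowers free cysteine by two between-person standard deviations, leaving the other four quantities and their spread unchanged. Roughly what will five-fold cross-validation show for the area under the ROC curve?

With one informative, roughly normal measurement shifted by two standard deviations, the ideal AUC is the normal cumulative probability at 2/√2, or about 0.92. The question is how far your design moves you from that.

Age could create a signature because plasma thiols become more oxidised over time. However, both groups are aged 55 to 70, so their means probably differ by a few years at most. That should contribute little beside a two-standard-deviation shift, and random processing order guards against drift tracking diagnosis.

The classifier also has to handle four unchanged variables, and some subspace learners will omit free cysteine. Those learners mostly pull scores towards a common value and add a little noise, which barely alters the ranking. If the other quantities correlate with free cysteine through total protein, they could even help by removing shared variation. The class imbalance affects the decision threshold much more than the AUC.

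You should expect a cross-validated AUC of about 0.9, provided triplicates are averaged before splitting, as planned. With only 20 controls, roughly 0.83 to 0.97 would be unsurprising, and individual folds, with four controls each, will scatter more widely.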